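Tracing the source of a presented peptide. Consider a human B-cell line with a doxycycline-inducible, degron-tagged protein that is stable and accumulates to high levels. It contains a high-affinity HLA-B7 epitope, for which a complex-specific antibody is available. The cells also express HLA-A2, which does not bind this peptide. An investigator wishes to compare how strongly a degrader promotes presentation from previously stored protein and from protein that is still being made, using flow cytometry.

Prepare two arms. In one, induce the protein, withdraw doxycycline, confirm that its transcript has fallen, and add degrader. In the other, begin induction and degradation together. Include vehicle and parental controls, and sample between 30 minutes and a day, with close spacing around two hours.

Total HLA-B7 may seem a natural denominator, but it can itself respond. Class I molecules depend on peptide for efficient export and stability, and emptying a large antigen store can increase their surface number. Normalization would then divide the induction by the total's fold increase, possibly distorting the two arms unequally.

Instead, subtract stained parental fluorescence from each complex signal and calculate, for each arm:

Degrader-dependent presentation (%) = 100 × (1 − untreated/treated).

Record antigen, total B7 and total A2 separately. Specificity is supported when A2 and the parental cells remain unchanged, even if B7 climbs. A parental response signals an antigen-independent drug action.

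Peptide limitation is an inference from sparse evidence, and no standard effect size exists. Totals may remain constant where peptide supply is already saturating, so each line must be measured.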